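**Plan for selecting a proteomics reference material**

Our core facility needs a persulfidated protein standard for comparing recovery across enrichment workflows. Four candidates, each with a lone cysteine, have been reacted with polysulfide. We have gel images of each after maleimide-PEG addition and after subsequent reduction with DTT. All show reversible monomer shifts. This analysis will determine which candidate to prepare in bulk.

Candidates will first be screened without label. Ranking by shift alone could select a pure covalent dimer, because PEGylation can sever sulfur bridges and leave DTT-sensitive monomers. Later recovery estimates would inherit that mistake.

We will reserve part of each fresh reaction and run it alongside its labeled counterparts on non-reducing SDS-PAGE, omitting boiling. Dividing that lane's dimer signal by its dimer plus monomer signal will estimate crosslinking. Only candidates that are essentially monomeric before labeling will advance to mass confirmation, where iodoacetamide-trapped persulfide should add 89 Da.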